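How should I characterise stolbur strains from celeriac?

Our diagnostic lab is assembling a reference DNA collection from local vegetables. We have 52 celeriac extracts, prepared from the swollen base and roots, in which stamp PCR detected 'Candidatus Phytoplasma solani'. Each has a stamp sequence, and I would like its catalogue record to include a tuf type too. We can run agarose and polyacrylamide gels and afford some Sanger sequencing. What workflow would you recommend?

Buy two primer systems and two enzymes before you start. The customary single nested PCR can leave nearly half of infected beet taproots untyped, whereas a second system recovers most of the missing ones. That expectation rests on limited evidence from beet, so your own counts will have to show whether it applies to celeriac.

1. Begin with Tuf1f/Tuf1r and nest with fTufAy/rTufAy. Reasonable starting conditions are 20 ng DNA and 0.4 µM of each primer in 25 µL. Carry 1 µL of a 1:30 dilution into round two.
2. Inspect the products on 1% agarose for a band around 940 bp.
3. If it is missing or very faint, amplify the original extract with fusAF1/tufBR1 and follow with a semi-nested fusAF2/tufBR1 reaction. This is the step most likely to fill gaps in your catalogue, so try it ahead of repeats or fresh extractions. A gradient on a known positive will give you annealing temperatures.
4. Set up one HpaII digest at 37°C and one TaiI digest at 65°C per product. HpaII distinguishes tuf-a from tuf-b, but used alone it would leave tuf-d mislabelled.
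5. Separate the fragments on 8% polyacrylamide. Your tuf-a, tuf-b and tuf-d controls must come from the same primers as the sample, since the two amplicons differ in size.
6. Sequence to tell tuf-b1 from tuf-b2, starting with tuf-b samples whose stamp sequence belongs to the nettle-associated tuf-a cluster.
7. Also sequence every multilocus genotype and some random extracts per locality. Trim longer reads to the fTufAy/rTufAy region before aligning. Look again at any tuf-d whose stamp genotype is not STOL, its expected partner.
8. Note how many extracts each system typed, and catalogue double failures as partial genotypes so that you keep their stamp diversity.

Why the standard primers fail is unresolved, as is whether dilution or cleanup would help as much. If you want to use the second system alone, validate it on a subset first.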